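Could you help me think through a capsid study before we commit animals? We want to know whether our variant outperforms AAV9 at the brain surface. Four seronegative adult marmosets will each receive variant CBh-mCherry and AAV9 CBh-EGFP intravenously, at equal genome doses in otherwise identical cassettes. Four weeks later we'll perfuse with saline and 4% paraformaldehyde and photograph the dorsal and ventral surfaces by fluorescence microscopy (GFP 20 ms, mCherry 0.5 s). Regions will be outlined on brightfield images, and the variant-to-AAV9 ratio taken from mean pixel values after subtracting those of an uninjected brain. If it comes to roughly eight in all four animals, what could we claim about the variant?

The feature I'd look at hardest is that each capsid has its own fluorophore and exposure, so any difference between channels is counted as a difference between capsids. You collect mCherry for 25 times as long as EGFP. It is roughly half as bright per molecule, and your lamp, filters and camera might absorb the rest, but nothing here shows that they do. A raw ratio of eight is about 0.3 per millisecond, or roughly 0.7 after allowing for brightness. That isn't a valid correction either, but it shows that the uncertainty could erase or reverse the advantage.

The tissue and its handling also treat the colours differently. Brain, and any haemoglobin the saline leaves behind, attenuate EGFP's excitation and emission differently from mCherry's, with red emission generally escaping from greater depth. Paraformaldehyde can dim the two proteins unequally. These effects are unlikely to reach eightfold alone, but they mean that calibration must be done in identically fixed brain.

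Fixation also adds autofluorescence, which worries me less. Subtracting the uninjected brain should handle it if both signals are well above background, although subtraction cannot correct unequal channel sensitivity.

A ratio of eight would therefore show that the variant produces detectable expression at the brain surface, but not that it beats AAV9. All four animals share the same bias, so their agreement doesn't help. Before committing them, I'd swap the reporters in two, keeping imaging settings fixed and unsaturated. The geometric mean of the variant-to-AAV9 ratios from the two arrangements cancels the channel factor. A true eightfold advantage with balanced channels would turn red-to-green from eight to about one eighth, whereas a pure imaging effect would leave it near eight.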